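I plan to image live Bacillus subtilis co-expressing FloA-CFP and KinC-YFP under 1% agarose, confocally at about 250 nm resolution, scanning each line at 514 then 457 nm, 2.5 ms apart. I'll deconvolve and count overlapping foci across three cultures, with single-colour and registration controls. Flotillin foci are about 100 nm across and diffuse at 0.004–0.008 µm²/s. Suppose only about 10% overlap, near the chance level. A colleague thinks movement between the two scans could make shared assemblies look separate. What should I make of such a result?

Your colleague's concern can be sized from the diffusion coefficients. In a membrane, the root-mean-square displacement is the square root of 4Dt, which over 2.5 ms gives about 6 to 9 nm. That is under a tenth of a focus diameter and around 3% of your resolution. Moving 250 nm would typically take 2 to 4 seconds, roughly a thousand times your delay. Foci may shift slightly while successive lines build up their images, but both colours are sampled together on each line and share that distortion.

Following the signal from protein to count, shared assemblies could also be missed if one tag were cleaved, immature, bleached or too dim. Cleaved fluorophore would mainly give a cytoplasmic haze, while incomplete maturation would dim foci and hide the smallest. To reduce extensive sharing to chance, these losses would have to leave visible FloA and visible KinC in largely different assemblies, which is unlikely if both channels show clear membrane foci. Scanning at 514 nm first also barely excites CFP, and energy transfer would only partly dim it.

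At the detection and counting stages, bleed-through and optical blur tend to add overlap. A channel offset could remove it, but would need to approach your overlap threshold, which your registration control would reveal. Deconvolution should not move well-detected foci that far.

I would read 10% overlap, near chance, as evidence that FloA and KinC mostly occupy separate foci under these conditions, with no detectable preferential colocalization. Movement between scans cannot explain it, and you do not need faster acquisition or fixation. The result still allows brief encounters or a small shared pool below detection, but it argues against the two proteins residing mainly in the same stable assemblies.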